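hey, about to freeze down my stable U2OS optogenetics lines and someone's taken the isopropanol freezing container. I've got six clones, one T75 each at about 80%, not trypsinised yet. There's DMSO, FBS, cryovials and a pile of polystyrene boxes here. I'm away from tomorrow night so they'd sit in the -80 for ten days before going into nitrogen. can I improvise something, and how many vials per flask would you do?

Yes, a polystyrene box will do, and ten days at -80 is fine for U2OS. I'd freeze three vials per flask, roughly 1 to 2 million cells each, or four if you want a spare.

Pick a small box with walls about 2 cm thick, pad it with paper towel and start it at room temperature to approximate cooling at 1 °C per minute.

- Label 18 vials and chill 20 ml of 90% FBS with 10% DMSO (24 vials and 27 ml for four each).
- Trypsinise two or three flasks at a time, quench with medium and spin at 200 g for 5 minutes, using separate pipettes for each clone.
- Once all six are pelleted, resuspend each in 1 ml of freezing mix per vial and aliquot.
- Stand the vials in the middle of the box, tape the lid and get it into the -80 within about 10 minutes to limit DMSO exposure.

Leave the box at the back, away from door openings, and move the vials to nitrogen on dry ice when you return. Test-thaw one per clone then. If the clones are irreplaceable, reseed a little of each before adding DMSO and ask someone to keep them going until that thaw looks good.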